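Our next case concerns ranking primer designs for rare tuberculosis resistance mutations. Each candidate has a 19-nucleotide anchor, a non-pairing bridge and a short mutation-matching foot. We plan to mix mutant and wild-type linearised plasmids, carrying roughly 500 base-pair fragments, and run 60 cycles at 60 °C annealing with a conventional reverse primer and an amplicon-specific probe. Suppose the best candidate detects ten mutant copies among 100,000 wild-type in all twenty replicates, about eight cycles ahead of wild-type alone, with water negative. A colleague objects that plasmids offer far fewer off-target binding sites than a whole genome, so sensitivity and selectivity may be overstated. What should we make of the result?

The detail to notice is that the competitor that matters most is already in the tube. The wild-type plasmid matches the whole anchor and differs from the mutant at just one base under the foot, and we have supplied it in ten-thousandfold excess.

Could the rest of the genome add a serious rival? The tuberculosis chromosome is about 4.4 million base pairs long, while there are roughly 300 billion possible 19-nucleotide sequences. Even allowing for its high GC content, a second chance match to the anchor is very unlikely. Partial matches will occur, but the foot is too short to prime on its own at 60 °C, and a stray product would also need a suitably placed reverse primer and the probe sequence to give a signal. Nor would bulk DNA burden the reaction, since 100,000 genomes weigh only about half a nanogram. The colleague's objection is therefore unlikely to alter either the performance or the ranking, particularly as all candidates faced the same templates.

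We can take the result at face value. Twenty detections in twenty show consistent detection of ten copies at a mutant fraction of 0.01%. At near-doubling efficiency, an eight-cycle lead means that those ten copies yield roughly 250 times as much product as all the wild-type molecules together, and the negative water controls argue against contamination. This is a sensitive, highly selective primer, and we should take it forward.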